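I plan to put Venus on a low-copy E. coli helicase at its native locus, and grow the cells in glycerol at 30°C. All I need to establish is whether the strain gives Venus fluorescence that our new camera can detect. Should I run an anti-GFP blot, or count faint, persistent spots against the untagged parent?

Count against the parent. That comparison can mislead when it credits one part of a fusion with another part's behaviour, as when a malaria parasite's reporter is switched on by the DNA-binding protein TetR and an attached domain gets the credit. Similarly, unfused Venus can give stationary spots in about 30% of cells, mimicking fork binding. Labs differ on this, so anyone claiming binding should check a Venus-only strain.

But you are asking only about detectable fluorescence, and a spot due to Venus answers that whether or not the helicase is bound. A blot can't test your camera. Image both strains with identical settings, and take a clear excess over the parent as a yes.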